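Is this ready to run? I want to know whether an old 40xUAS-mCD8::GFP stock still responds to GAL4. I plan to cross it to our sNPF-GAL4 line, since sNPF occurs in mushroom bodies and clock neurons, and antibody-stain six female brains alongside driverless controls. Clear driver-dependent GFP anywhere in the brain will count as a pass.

You are relying on a driver to follow a peptide's distribution, and such tools often reach only some of the expected cells. Similarly, cultured cells expressing one of several premixed plasmids often fail to show the others, for unknown reasons. Your line does have gaps: expect about zero labelled small ventrolateral or dorsolateral clock neurons in females, against the map's four and two per hemisphere.

Those gaps would mislead you if your verdict depended on those cells or on a total count. But you need expression in just one place, and this driver reliably labels the mushroom bodies. A working stock will pass however dark the clock neurons remain. Run the cross as planned.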